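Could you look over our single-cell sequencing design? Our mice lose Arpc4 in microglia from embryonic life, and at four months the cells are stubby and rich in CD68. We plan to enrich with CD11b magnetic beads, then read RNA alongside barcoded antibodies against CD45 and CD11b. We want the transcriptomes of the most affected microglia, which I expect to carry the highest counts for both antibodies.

Replace the beads with a sort of all live, single CD45-positive cells, taking care to include the dim ones. After developmental Arp2/3 loss, reactive microglia can remain CD45-low while separating into CD11b-high and markedly CD11b-low groups. Your column could send the cells you most want into the flow-through.

Assign identity after sequencing, without requiring Itgam, P2ry12 or Tmem119, since all three can fall. Look for a cluster with reduced Itgam, high Apoe and Ms4a7, and especially weak homeostatic expression. Ranking by high antibody counts could put it last. Ms4a7 also marks border-associated and monocyte-derived macrophages, so any claim about origin needs fate mapping.

In the antibody data, set aside lymphocytes, monocytes and neutrophils, then view all CD11b values in the CD45-low band. If two groups appear, report low/(low + high) for each mouse, with both antibody signals per group.

Support for this pattern is narrow, so run a flow pilot with a CD11b fluorescence-minus-one tube and Cre-only controls. Also score CD11b in sections among IBA1-positive cells, after validating IBA1 against nuclear PU.1.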